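When a function has several requirements, a test that reports only one will pass some failures.

Pseudomonas colonies that clear milk agar, for example, seem able to feed themselves on protein. Clearing mainly reports one secreted enzyme, however, and growth needs a second. Mutants lacking the regulator RpoS make normal halos while depending on their neighbours, so halo counts exaggerate the number of cooperators.

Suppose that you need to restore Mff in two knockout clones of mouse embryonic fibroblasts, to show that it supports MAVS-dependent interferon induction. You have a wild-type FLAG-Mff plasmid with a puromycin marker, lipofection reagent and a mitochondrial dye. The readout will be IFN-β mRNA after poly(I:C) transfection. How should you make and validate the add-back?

A FLAG band or shortened mitochondria would be your halo, and the unreported requirement is Mff in its unphosphorylated state. Trusting those signs, you could accept an unresponsive line and wrongly dismiss Mff's role.

Drug-selected wild-type lines can leave IFN-β near knockout levels, probably through excessive phosphorylation of the AMPK site, serine 146. Unlike the bacterial defect, this one can be avoided by changing how the gene is expressed.

1. Lipofect about 1.25 µg of plasmid per well of a six-well plate, without selection. Give parental and knockout controls equal empty vector.
2. Keep cells well fed. At about 24 hours, transfect 1 µg/mL low-molecular-weight poly(I:C), leaving some wells unstimulated.
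3. Compare phosphorylated to total Mff against parental cells.
4. Eight hours after stimulation, confirm that IFN-β exceeds the knockout control.
5. If you need a stable line, use non-phosphorylatable S146A, accepting that it largely escapes AMPK control.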